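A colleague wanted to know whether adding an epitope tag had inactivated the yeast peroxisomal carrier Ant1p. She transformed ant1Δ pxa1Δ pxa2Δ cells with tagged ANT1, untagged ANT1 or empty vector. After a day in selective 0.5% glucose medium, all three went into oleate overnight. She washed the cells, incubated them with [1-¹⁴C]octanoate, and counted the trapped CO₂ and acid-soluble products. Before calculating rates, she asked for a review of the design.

The design is sound, and she can analyse the counts she has. Octanoate must be activated with ATP inside the peroxisome, so its oxidation in this host is a suitable readout of ATP supply.

Oleate culture becomes a concern when the protein being tested is ABCD2 or ABCD3. Yeast converts oleate to oleoyl-CoA, a good substrate of those transporters that apparently competes with ATP. Testing them calls for growth on ethanol without added fatty acids. Both of her constructs, however, encode Ant1p, an adenine nucleotide carrier whose activity is readily detected after oleate induction. She has no reason to change the medium.

For each vial, she should add labelled CO₂ to acid-soluble products and divide by the product of incubation time and cell number. She should then compare each construct with empty vector, which normally retains about a tenth of wild-type activity. Similar gains would mean that the tagged carrier works in this assay. If only untagged Ant1p restores oxidation, she should examine whether the tag has impaired expression, targeting or transport.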